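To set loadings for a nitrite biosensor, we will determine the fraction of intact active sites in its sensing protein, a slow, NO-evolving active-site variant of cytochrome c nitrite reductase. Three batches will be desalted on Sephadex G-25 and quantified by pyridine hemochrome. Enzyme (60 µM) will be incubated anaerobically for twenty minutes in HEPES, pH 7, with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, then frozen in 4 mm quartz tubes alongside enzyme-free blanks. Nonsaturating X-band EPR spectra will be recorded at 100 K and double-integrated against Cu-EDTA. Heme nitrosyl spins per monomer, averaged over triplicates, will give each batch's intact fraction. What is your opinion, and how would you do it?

For spins per monomer to equal the intact fraction, every competent site must be an EPR-visible nitrosyl at the moment of freezing. The denominator seems safe: G-25 removes small contaminants, and measuring hemochrome afterwards accounts for column losses, assuming five hemes per monomer. Cu-EDTA is a reasonable standard under nonsaturating conditions, and the ferric heme signals should be largely broadened away at 100 K. Any dye radical should be narrow enough to recognise and subtract.

I am less comfortable about what the sites do for twenty minutes. Nitrite bound to ferric heme takes one electron to reach the EPR-silent {FeNO}⁶ state and a second to reach visible {FeNO}⁷. Indigo tetrasulfonate is a mild reductant, so complete conversion is not assured. This variant also releases NO, returning sites to the cycle and consuming more electrons. The dye supplies 240 µM electrons, or four per site if 60 µM refers to monomers, and forming the visible nitrosyl takes two. With 2 mM nitrite available, even a few slow turnovers could exhaust the reserve, while the solution becomes less reducing throughout.

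Intact sites could therefore be frozen as a mixture of visible nitrosyl, silent nitrosyl and nitrite-bound heme. Enzyme-free blanks cannot reveal this, and triplicates could agree closely on the same underestimate. A good batch would then look damaged and be overloaded on the sensor.

I think this risk is substantial, though I cannot predict its size, so I would treat the spin count as a lower bound and make two changes. First, I would hold the potential electrochemically and sample one batch across several potentials and times, adopting conditions where the spin yield plateaus, since stronger reduction could also carry the nitrosyl onward to ammonium. Second, because even a plateau may leave some sites silent, I would set loadings from each batch's initial nitrite turnover rate under sensor conditions.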